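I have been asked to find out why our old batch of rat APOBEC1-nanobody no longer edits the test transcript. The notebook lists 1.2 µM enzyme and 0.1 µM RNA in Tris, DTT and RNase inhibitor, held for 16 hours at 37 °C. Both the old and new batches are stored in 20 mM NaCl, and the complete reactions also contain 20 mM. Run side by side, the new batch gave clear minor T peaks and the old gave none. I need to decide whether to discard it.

Most people would first suspect the old protein and run it on a gel. I will ask whether anything in the reaction could have hidden its activity before I do the same.

A good preparation of this fusion can look dead when NaCl reaches about 75 mM or the temperature drops to 25 °C. That usually happens with physiological buffer, a large volume of salty stock, or a bench incubation. Here both stocks and both reactions are at 20 mM, so carryover cannot separate them, and both tubes were warm overnight. The new batch also shows that the RNA, primers and readout work. Reports on the salt limit are inconsistent, and I would check it with a salt series before using a different buffer, but it does not explain this failure.

I will therefore troubleshoot the protein in the ordinary way. I will look for degradation and precipitate, remeasure the concentration, and retest an untouched aliquot beside the new batch. If it still gives nothing, I will discard it.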